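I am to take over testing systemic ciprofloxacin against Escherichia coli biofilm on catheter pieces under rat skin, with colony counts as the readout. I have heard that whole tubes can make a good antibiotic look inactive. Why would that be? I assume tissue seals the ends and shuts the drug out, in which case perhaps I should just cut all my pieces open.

What is known comes from S. aureus in mice, where vancomycin can fail on intact pieces yet work on split ones. My sealed ends are only a possible explanation, and differences between runs could also produce that contrast. So I will compare the forms in a repeated pilot. Each rat will carry intact pieces and pieces split lengthwise before inoculation, placed lumen down, and I will measure each form's log10 CFU reduction against vehicle. If split pieces respond clearly better, I will switch. Similar responses mean keeping whole tubes, and no response means checking dose, susceptibility and biofilm tolerance.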